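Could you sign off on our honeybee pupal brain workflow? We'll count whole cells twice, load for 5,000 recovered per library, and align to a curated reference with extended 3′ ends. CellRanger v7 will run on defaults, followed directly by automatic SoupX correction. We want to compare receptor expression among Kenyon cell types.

Poor annotation is the common concern in bees, but your reference addresses it.

I'd look at the unchecked selection feeding your background estimate. Wherever blanks pass as samples, background can seem to make up more of every sample than it does. Empty droplets accepted as cells would probably do this to SoupX, costing you real receptor counts.

In fly pupae, CellRanger v7 can greatly overcall, with the low-UMI extras inflating estimated contamination severalfold. I can only suspect it in bees, so add a checkpoint. Look for calls well above 5,000 together with a separate low peak in the log UMI histogram. If you find both, use `--force-cells=6000`, going higher if that peak vanishes entirely. Remove the remainder at each library's own trough, unless those barcodes have distinctive markers. Recluster, re-estimate with the complete raw matrix, and correct once neighbouring caps agree.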